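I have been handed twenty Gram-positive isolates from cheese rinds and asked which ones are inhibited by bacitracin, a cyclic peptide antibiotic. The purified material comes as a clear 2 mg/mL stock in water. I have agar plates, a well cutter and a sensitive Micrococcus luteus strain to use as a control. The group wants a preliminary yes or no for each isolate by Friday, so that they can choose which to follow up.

The natural first move is to give every isolate one generous dose and look for clearing. Could a blank well mislead me? It could if I were loading a hydrophobic peptide from an organic solvent. Zones from such a compound can be widest at a modest dose and missing at ten times as much, for reasons nobody has established. I would then need doses spanning several orders of magnitude before believing a negative.

But my stock is in water, and bacitracin is freely soluble at this concentration. I can expect the ordinary behavior of a soluble antibiotic, with more compound giving a wider zone. One generous dose will do.

I will pour plates to an even depth, spread lawns of matched density and put 50 µL of stock, or 100 µg, into duplicate wells. Each plate gets a water well, and the sensitive control runs alongside. After incubation I will measure the diameters. Provided the controls behave, an isolate that grows right up to the well goes down as not inhibited under these conditions.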